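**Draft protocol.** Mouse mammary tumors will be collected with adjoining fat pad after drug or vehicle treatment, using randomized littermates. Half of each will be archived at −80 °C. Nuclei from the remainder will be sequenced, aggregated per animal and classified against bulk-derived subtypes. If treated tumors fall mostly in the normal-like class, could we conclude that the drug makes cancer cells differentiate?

**Comments.** Genetic background is an unlikely confounder, given randomized littermates.

An aggregate, however, changes both when its members change and when different members are collected. It need not even preserve the proportions of its source.

A shrunken tumor may contribute relatively more fat and normal duct nuclei, which would probably push it toward normal-like references without any cancer cell differentiating. That remains a suspicion in mice, and results on pooling vary among labs. Classify primarily from neoplastic nuclei, even with bulk-derived classes, and validate the choice.

1. Separate neoplastic from normal nuclei, including normal epithelium, by markers and inferred copy number.
2. Sum raw neoplastic counts per animal, recording the fraction retained.
3. Compare these and the full aggregates with bulk RNA from several archived halves, checking whether "normal-like" merely marks adjacent tissue.
4. Pursue differentiation only if the shift persists in the neoplastic profiles and their markers support it.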